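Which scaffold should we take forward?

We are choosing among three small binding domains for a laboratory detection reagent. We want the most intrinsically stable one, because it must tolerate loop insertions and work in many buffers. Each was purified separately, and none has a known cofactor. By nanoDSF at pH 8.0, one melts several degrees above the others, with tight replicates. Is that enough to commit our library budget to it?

Best answer: Not yet, because you have ranked three preparations, including whatever each picked up. Exposed histidines and acidic residues can hold stray zinc or nickel even on proteins that don't use metal. Your winner's lead might then vanish in another buffer. Tight replicates cannot reveal this, and its frequency isn't well known, so check directly.

1. Divide each stock, leaving one portion as it is.
2. Bring washed Chelex to a stable pH 8.0. Tumble the other portions, and the buffer separately, with 50 mg per mL for an hour. Do likewise for any ligand you test.
3. Recover the liquids into metal-free plastic, confirm pH and equalise protein concentrations.
4. Melt all six samples in triplicate on one ramp, and subtract treated from untreated Tm for each domain.
5. Follow up any clear decrease. If metal is responsible, 1 mM EDTA should mimic it, further resin should not deepen it, and one equivalent of the suspected metal should undo it.

Choose using the treated values. A lead that survives may well be intrinsic, as it can be in disulfide-rich domains.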